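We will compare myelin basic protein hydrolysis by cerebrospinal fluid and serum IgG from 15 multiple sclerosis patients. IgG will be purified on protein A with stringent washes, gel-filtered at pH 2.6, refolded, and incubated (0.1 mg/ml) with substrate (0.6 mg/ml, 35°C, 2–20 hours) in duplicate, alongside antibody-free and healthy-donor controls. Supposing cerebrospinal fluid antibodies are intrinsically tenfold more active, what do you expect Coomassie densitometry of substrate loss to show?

Myelin basic protein is largely unstructured and easily cleaved, so a trace of ordinary protease in the IgG deserves thought over a 20-hour incubation. To distort this comparison, it would have to survive the stringent protein A washes, stay with 150 kDa IgG during gel filtration at pH 2.6, and remain active afterwards. The acid step disrupts noncovalent complexes, and most common proteases are small enough to separate once released. Healthy-donor IgG would reveal general carryover from the procedure, while the antibody-free tubes cover activity in the substrate and buffers. Those controls cannot exclude a patient-specific contaminant alone, but with this purification, carryover is unlikely to rival a real tenfold difference in antibody activity.

Both fluids' antibodies undergo the same acid exposure and refolding and are assayed at the same concentration, so their relative activity should be preserved. The substrate is roughly 30 μM against 0.7 μM IgG, so substantial loss requires repeated turnover. The amount of substrate is ample for Coomassie staining.

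The tenfold difference applies to rates, and percentage loss will level off as substrate runs out. As a rough illustration with first-order decay, when serum IgG has removed 5% of the band, cerebrospinal fluid IgG will have removed about 40%. When serum reaches 20%, cerebrospinal fluid will be near 90%. The 2–20 hour range lets you use early times for the faster samples and later times for the slower ones, comparing rates at roughly 15–40% loss within each patient.

I expect the intact band, near 18.5 kDa, to fade much sooner with cerebrospinal fluid IgG, with smaller fragments appearing beneath it. Serum IgG should cause slower loss, and the controls little or none. Per milligram of IgG, the initial hydrolysis rate should be about ten times higher for cerebrospinal fluid.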